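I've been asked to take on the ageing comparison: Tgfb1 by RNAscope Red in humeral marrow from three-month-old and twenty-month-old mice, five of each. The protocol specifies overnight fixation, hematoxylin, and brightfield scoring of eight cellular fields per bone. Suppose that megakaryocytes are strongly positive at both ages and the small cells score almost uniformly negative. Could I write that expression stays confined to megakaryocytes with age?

I'd be comparing two sets of zeros, both obtained where visibility is worst. When surroundings conceal everything below a certain strength, "none", "a little" and "somewhat more" all receive the same score. Two groups can then match simply because the same things are hidden in each.

My zeros would come from small cells whose dense blue nuclei leave hardly any clear space for a red dot to show. Megakaryocytes have both room and signal to spare. I'd be understating the number of expressing cells at each age, and might also lose a real age difference among the small cells. I can't tell how large the undercount would be without measuring it.

I couldn't write that sentence, then, because a brightfield negative in packed marrow may be a masked positive. Since the red deposit fluoresces, I'll photograph all eight fields through TRITC/Cy3 as well, with matched dapB sections at the same settings to define a cutoff. I'll score the same cells both ways. For each age and cell class, the missed fraction will be those positive only in fluorescence divided by all those positive in fluorescence. The age comparison will use the fluorescence counts.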